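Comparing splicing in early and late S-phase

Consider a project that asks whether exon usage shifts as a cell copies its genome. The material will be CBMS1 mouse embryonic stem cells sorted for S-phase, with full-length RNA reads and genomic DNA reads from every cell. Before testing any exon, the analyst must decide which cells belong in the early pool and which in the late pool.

Most analysts would first run Seurat and retain its S calls. Yet when these cells are scored alone, most are labeled G1 despite partly replicated genomes. The few S calls are early-S cells, and the few G2/M calls are late-S cells, so filtering strips out the late pool.

Measure each cell's replicated fraction by copy number against G1 controls. If expression markers for ordering are wanted, one workable approach is to fit log expression against that fraction with a generalized additive model. Build both splicing pools from the DNA measurement.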